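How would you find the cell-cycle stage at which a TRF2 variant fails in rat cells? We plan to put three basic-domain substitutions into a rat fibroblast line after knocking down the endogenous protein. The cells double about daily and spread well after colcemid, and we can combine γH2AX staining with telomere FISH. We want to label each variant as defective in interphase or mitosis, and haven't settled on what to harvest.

Best answer: You want to know when a mark appeared, but the mark carries no date. The tempting workaround is to sample so soon after a transition that everything present must come from before it. This depends on a minimum response time, and becomes circular when you mutate a protein that may determine that time: you have assumed part of the phenotype you're testing.

For telomeres, the convention is to call foci at 2 h of arrest inherited, since mitotic deprotection normally needs about four. In human fibroblasts, one changed TRF2 residue can apparently beat that limit. Your rat variants may or may not, but any that did would be wrongly labelled interphase-defective.

Brief-arrest spreads can't settle the label alone, so harvest untreated interphase cells for every variant, along with spreads at 2 h and 24 h. Start with 100 ng/mL colcemid and confirm that it holds your cells in mitosis. Score 45 nuclei, 15 metaphases and 30 metaphases respectively, in three biological replicates. Run control, knockdown-plus-vector and wild-type rescue lines too, and require nuclear foci to rise with knockdown and fall with rescue.

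Compare each variant with the rescue, assay by assay. Extra nuclear foci indicate an interphase defect. Extra foci only at 24 h may just be the normal response to prolonged arrest, which overexpressed wild-type TRF2 suppresses, so compare with control cells before calling that a defect. Extra foci at 2 h with normal nuclei suggest accelerated mitotic deprotection.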